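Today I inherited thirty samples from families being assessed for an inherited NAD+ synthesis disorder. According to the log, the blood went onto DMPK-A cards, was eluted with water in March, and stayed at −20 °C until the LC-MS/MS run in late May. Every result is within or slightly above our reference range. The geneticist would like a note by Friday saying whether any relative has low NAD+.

First I must request fresh spots on guanidinium-coated cards, extract them promptly, and add acetonitrile to 67% before anything is frozen. Either precaution should stop NAD+ from building up, whereas DMPK-A's detergent does not. Cards lose NAD+, but their water eluates can gain about half again with this coating, and more with plain paper, despite freezing. Friday's note will therefore say that deficiency has not been excluded. I won't rescale the old values, since the gain varies and is uncharacterised in patients. I can check it by measuring split eluates now and after storage.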